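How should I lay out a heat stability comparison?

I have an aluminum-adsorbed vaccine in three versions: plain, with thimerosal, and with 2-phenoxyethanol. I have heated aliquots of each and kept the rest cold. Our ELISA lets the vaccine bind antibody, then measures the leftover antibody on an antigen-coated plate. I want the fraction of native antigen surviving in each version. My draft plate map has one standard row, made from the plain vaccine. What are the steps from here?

Best answer: Plan on three references, one unheated 4 °C aliquot of each version, with the same antigen, adjuvant, buffer and preservative as its heated partners.

Thimerosal stays in the liquid you transfer to the plate. There it can depress the maximum signal and alter the slope even without heating, apparently by affecting the coating or antibody. Your assay interprets a weaker signal as more antigen, so the plain standard could flatter that version by an unknown amount. Comparable distortion is not expected from 2-phenoxyethanol at up to 1%, but check yours.

1. Set coating and antibody concentrations by checkerboard titration. Choose dilution steps of about 1.5- to 2.2-fold that span the curve.
2. Fit the three unheated versions freely and compare plateaus and slopes. Share a standard only where the curves coincide.
3. Place each reference beside its heated aliquots, with all versions in one run.
4. Block the suspensions 1:1 in casein with 0.05% Tween-20 for an hour. Make identical serial dilutions, add antibody and rotate overnight at 4 °C.
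5. Spin at 1,600 × g for three minutes and assay the supernatants.
6. Fit each reference to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with OD as optical density and x as nominal antigen concentration.
7. Carry that top, bottom and slope over to heated aliquots of that version only, and fit their EC50 values.
8. Report 100 × reference EC50/sample EC50 as percent remaining.

Make sure the heated curves really follow their reference's shape. In each version, require 80–120% recovery of known dilutions and relative standard deviations no higher than 20%. Matching conceals any immediate preservative damage, so keep the plain arm and test antigen-free placebo dilutions for interference.

Support for this approach is limited to brief heating on aluminum phosphate, so these checks matter especially with other antigens or aluminum hydroxide.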